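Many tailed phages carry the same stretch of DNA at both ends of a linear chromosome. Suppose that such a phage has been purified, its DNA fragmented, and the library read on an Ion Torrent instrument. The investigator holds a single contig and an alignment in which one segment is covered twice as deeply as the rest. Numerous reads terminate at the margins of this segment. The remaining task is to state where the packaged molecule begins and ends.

Terminus mapping proceeds in two stages. The reads identify where to look, and run-off sequencing of virion DNA identifies the terminal bases.

First establish that reads connect the ends of the contig. Assemblers usually merge the repeat copies and open the resulting circle at an arbitrary point. Next calculate, at each position:

R = mean coverage of the next 100 bp / mean coverage of the previous 100 bp

The repeat is bracketed by a local maximum with R above 1.8 and a subsequent minimum with R below 1/1.8. At each boundary, one window must also exceed 1.8 times the genome-wide mean. The highest read-edge counts near these boundaries define the provisional termini.

Stopping here can underestimate the repeat. Edge counts and coverage describe the same fragments, so poor recovery of terminal DNA displaces both inward, and replication can reproduce the displacement. In Ion Xpress libraries, a convincing peak may sit some 75 bp inside one terminus although the other is accurately placed. Support for this figure is limited and the mechanism is unknown, so it serves neither as a maximum nor as an adjustment.

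Each end therefore needs its own Sanger reaction. Place an outward-directed primer in the repeat, 150–250 bp from the provisional terminus, and sequence unamplified virion DNA well beyond that point. Where one repeat copy ends, an untemplated A appears and the signal falls to about half. The base preceding the A is terminal. With both ends fixed, repeat length equals the right coordinate minus the left coordinate plus one. Without this confirmation, report approximate positions, the possible outward error and a likely minimum length.

Some material requires other treatment. Transposase libraries give sequence-biased peaks, so base composition at read starts should be examined beforehand. Circularly permuted genomes generally have no fixed ends, protein-bound ends may be absent from assemblies, and cohesive overhangs require comparison of ligated and unligated DNA. Low coverage may conceal a repeat altogether.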